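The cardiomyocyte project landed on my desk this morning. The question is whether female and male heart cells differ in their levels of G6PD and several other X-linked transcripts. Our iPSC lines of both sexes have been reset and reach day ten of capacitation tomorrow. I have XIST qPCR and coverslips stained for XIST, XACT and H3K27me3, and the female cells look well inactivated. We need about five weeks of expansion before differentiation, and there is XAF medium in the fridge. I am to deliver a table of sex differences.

That table depends on the second X staying silent for five more weeks. If it erodes, reactivated genes will look higher in females, and I will report a culture artefact as biology.

So the medium comes first. XAF (XAV939, Activin A and FGF2) feels like the natural continuation of capacitation, but its Wnt inhibition does not hold the inactive X. XIST fades in it and can disappear in under two months. I will use E8, where XIST lasts better, and put the male lines in it too so that medium is not confounded with sex.

1. Tomorrow I will freeze vials and set aside reference RNA and coverslips.
2. The remaining cells go onto Geltrex in E8 at 5% oxygen, with daily feeds. I will split with 0.5 mM EDTA and give 10 µM ROCK inhibitor for 24 hours, though I do not know whether handling affects erosion.
3. I will check XIST against the reference every few passages. That cannot prove silencing, since even naïve cells make it.
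4. I will do the triple stain at baseline, week three and harvest. XIST overlapping an H3K27me3 domain means an inactive X, while losing both with biallelic XACT means erosion. Two XACT signals alone will not worry me, because a freshly inactivated X can keep it. Nor will falling bulk XACT or a clean karyotype reassure me.
5. I will differentiate as soon as numbers allow. If the eroded share keeps growing, I will go back to the freezer, as more time in E8 will not rescue it.
6. Before interpreting G6PD or the others, I will confirm their silencing by single-cell allelic expression, allowing for skewed inactivation.

The case for E8 comes from just one line, so I will keep a side plate of each female batch in XAF and compare eroded shares. I must also tell the group that resetting wipes most imprints. If their question needs those intact, we need different starting cells.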